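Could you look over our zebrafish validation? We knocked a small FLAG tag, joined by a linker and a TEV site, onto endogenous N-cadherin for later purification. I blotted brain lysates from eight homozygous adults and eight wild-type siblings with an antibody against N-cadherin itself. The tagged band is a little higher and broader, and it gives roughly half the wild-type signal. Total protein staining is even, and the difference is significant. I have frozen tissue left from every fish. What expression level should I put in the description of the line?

For now, write only that blot signal is reduced and abundance is unresolved. Your comparison assumes that both forms are detected equally, but even a small tag can smear a band and make a normal amount look low. Even loading and a small p-value cannot exclude this. Remove the tag and compare again.

1. Confirm that your antibody recognizes the portion retained after TEV cleavage.
2. Make fresh lysates without SDS, heating or cysteine-alkylating inhibitors, all of which inactivate TEV.
3. Divide every lysate, including wild type, into a protease aliquot and a mock aliquot, to be incubated identically.
4. Pilot the digest with one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. Increase enzyme or time until FLAG signal disappears from N-cadherin and a single band runs near the wild-type position. Then treat the full set.
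5. Denature afterward and run all four conditions together. Quantify the whole band region, including any smear, and normalize to loading.
6. Calculate R = mean knock-in signal / mean wild-type signal, with a confidence interval across fish, separately for mock and cleaved samples.
7. Check that TEV leaves the wild-type signal unchanged.

The cleaved R is the number for your description. If it rises to about one, the deficit was a detection artifact. If it remains low after complete cleavage, a real reduction is likely, as happens with some tags. Confirm either outcome by immunostaining sections with an antibody against native N-cadherin.

The evidence for this artifact comes from a single tagged protein and supplies no correction factor, so only your own measurements can show whether it affects these fish.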